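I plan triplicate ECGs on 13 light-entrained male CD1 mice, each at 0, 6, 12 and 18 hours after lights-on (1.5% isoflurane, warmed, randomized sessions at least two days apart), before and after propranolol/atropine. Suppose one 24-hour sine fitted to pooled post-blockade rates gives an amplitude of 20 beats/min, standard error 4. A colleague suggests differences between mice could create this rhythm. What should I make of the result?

I first ask what differs between the time points besides time. If different mice supplied each one, a few fast-hearted animals could create a peak. Here, though, the same 13 mice contribute equally to all four. A mouse running 50 beats/min high raises every time point's mean by the same amount. With this spacing, the sine amplitude depends on the 0-minus-12-hour and 6-minus-18-hour differences, so that offset cancels exactly. A consistent individual difference in drug response cancels too.

Could the cancellation fail? Missing sessions would unbalance it, but losing that fast mouse entirely from one time point would move that mean by about 4 beats/min and the amplitude by roughly 2 at most, far short of 20. Drift over repeated sessions has no reason to line up with clock time, because the order is randomized.

I also wonder about the standard error, since pooling ignores which readings share a mouse. Stable offsets inflate the pooled residuals, tending to make the error conservative for this within-mouse comparison. Differences in individual rhythms could work the other way, but the error would have to roughly double to put the result in doubt. A mixed model with mouse-specific terms would refine it.

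I would read this as a real average daily rhythm of about 20 beats/min in amplitude, with a rough 95% interval of 12 to 28, or about 40 from peak to trough. It persists under propranolol and atropine in these anesthetized mice, and baseline differences between animals do not explain it.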